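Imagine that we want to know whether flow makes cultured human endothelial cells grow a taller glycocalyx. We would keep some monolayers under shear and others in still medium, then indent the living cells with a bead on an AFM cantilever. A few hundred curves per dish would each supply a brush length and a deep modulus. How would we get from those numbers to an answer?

You will be tempted to average, but consider what happens on mouse aorta. There, coated patches fit as long and soft, and depleted patches fit as short and around five times stiffer. Why would a depleted site have a length at all? The leading explanation is that the cell stiffens with depth and the model calls that a brush. A less favored one is that some thin or matted coat is really being measured.

Our cultures might be patchy too. If flow merely spread the coat over more of the surface, the mean length would rise, and we would announce taller glycocalyx by mistake.

So we check, by plotting log modulus against log length. Should two populations appear, we give a sister dish hyaluronidase, five units per milliliter for two hours. We want curves to switch to the short, stiff population while the centers barely move. If they don't, we stain before naming the populations.

With one long, soft population, we pool. With two validated ones, we try classifying, state the coverage, and measure height only where there is coat.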